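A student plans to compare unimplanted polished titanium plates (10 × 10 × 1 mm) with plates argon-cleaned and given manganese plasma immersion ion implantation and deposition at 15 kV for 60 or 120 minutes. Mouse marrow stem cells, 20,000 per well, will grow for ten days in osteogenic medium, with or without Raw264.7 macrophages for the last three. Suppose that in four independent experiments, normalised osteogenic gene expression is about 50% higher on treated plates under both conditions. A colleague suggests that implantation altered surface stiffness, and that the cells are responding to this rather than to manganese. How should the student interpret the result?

Cells sense stiffness by pulling on their substrate and detecting how much it yields, mainly over roughly 0.1 to 100 kPa. Titanium has a modulus of about 100 GPa, a million times the top of that range. Implantation could alter a thin surface layer, but even a severalfold change would leave both kinds of plate completely rigid to a cell. Stiffness therefore cannot plausibly explain the difference.

The increase recurs in four independent experiments and appears without macrophages, so it does not require them. The student should conclude that the manganese surface treatment raises osteogenic gene expression in these stem cells by about 50%, with or without macrophages present.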